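In solutions of purified tubulin, microtubules, ovotransferrin or bovine serum albumin, the 1% formaldehyde routinely used on cells aggregates proteins or disrupts their assemblies within 10 minutes. Borrowing that recipe for small-angle X-ray scattering (SAXS) or cross-linking mass spectrometry therefore means measuring an altered sample, with aggregates inflating apparent size. Most cross-links can still match the known structure, so plausible links do not prove integrity.

The likely explanation is that formaldehyde at this dose links protein molecules together. However, the effect is known from methanol-containing stock, so methanol could contribute.

To preserve shape, use the cross-linker bis(sulfosuccinimidyl)suberate (BS³), freshly dissolved in amine-free buffer at pH 7.4. At 10 mM, it leaves scattering from 10 mg/mL tubulin or microtubules essentially unchanged for an hour. At 1 mM, it preserves scattering from ovotransferrin (8 mg/mL) and albumin. A workable quench is 20 mM Tris-HCl at pH 8. For other proteins, check scattering against an untreated control and linkage on a denaturing gel, trying 1 mM for 30 minutes first. Unchanged SAXS curves establish only overall shape, so assay activity separately if it matters.

If you need formaldehyde, use 0.1% (33 mM) for at most 20 minutes. This largely preserves tubulin, microtubule and ovotransferrin scattering but yields severalfold fewer identified cross-links than 1%. Longer incubation alters tubulin and microtubules even at this dose.

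Whether the problem extends to other proteins or buffers, dilute samples, lysates, methanol-free formaldehyde or glutaraldehyde isn't established, so check those cases. At your working concentration and buffer, compare untreated protein, protein with your planned cross-linker dose, and protein with only the matching amount of methanol. Measure at 10 minutes and at the full incubation time. Dynamic light scattering is a cheap screen for aggregation, but use SAXS to check shape. In background-subtracted SAXS curves, look for increased intensity at scattering vectors below about 0.5 nm⁻¹ or loss of an assembly's oscillations.

Standard fixation remains appropriate for counting cells or viewing tissue architecture, because those results do not depend on native protein size or shape.

When your result does depend on them, let the check decide. If the methanol control changes, switch to methanol-free stock and repeat. If only the cross-linked protein changes, try BS³ or brief 0.1% formaldehyde and recheck. If the SAXS curves are unchanged, keep your protocol for measuring overall shape.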